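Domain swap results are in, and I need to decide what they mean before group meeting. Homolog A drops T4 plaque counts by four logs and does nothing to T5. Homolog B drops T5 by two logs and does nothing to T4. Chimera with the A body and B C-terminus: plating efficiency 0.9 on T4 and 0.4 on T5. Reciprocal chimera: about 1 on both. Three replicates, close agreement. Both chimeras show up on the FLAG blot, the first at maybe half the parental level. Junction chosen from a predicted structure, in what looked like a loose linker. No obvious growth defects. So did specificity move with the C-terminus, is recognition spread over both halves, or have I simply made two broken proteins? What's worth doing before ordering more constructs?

Two inactive proteins is quite possible, but plating alone can't establish that or locate specificity. Plaques can still form when each infection yields fewer progeny, so even closely agreeing replicates may understate defense. The 0.4 on T5 is in the right direction for a transfer, but it is only 2.5-fold against B's hundredfold. A FLAG band doesn't establish folding, and even a good linker can join domains that no longer communicate. Recognition spread over both halves would look the same.

Before ordering anything, measure T4 and T5 multiplication in liquid on both chimeras, both parents and empty vector. The parents' apparent negatives need checking too, since the swap assumes distinct specificities. Infect triplicate cultures at an MOI of about 0.001, sample once phage on empty vector has amplified at least a hundredfold but before it plateaus, and titer input and supernatants on the empty-vector strain.

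Include an induction series, also scoring plaque size and liquid growth at MOIs of about 0.01 and 5. Protection by the first chimera that rises with expression, against T5 only and absent with A, would support at least partial transfer. Also blot soluble and pellet fractions, and check whether B still protects at the chimera's expression level.

If yields stay flat too, isolate and sequence escape phages on the parents to identify candidate triggers. Then try two or three junctions in conserved stretches, with a catalytically dead control for any that work.

At group meeting, I'd say, "Both chimeras are expressed but barely reduce plating efficiency, with a hint of T5 protection from one. I'm measuring phage multiplication before calling either inactive."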